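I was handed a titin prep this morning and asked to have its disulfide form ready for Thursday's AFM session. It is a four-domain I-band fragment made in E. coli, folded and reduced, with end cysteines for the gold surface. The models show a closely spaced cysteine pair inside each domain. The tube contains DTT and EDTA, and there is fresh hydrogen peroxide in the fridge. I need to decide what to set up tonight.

A quick peroxide soak would leave me labeling mostly reduced protein as oxidized, since buried pairs can resist it for days. I need copper, so I'll desalt away the DTT and EDTA, then leave aliquots overnight in 1 mM CuCl₂ plus 0.3% peroxide, one cold and one at room temperature for stubborn domains. Tomorrow, 20 mM TCEP for 30 minutes on ice should recover my anchors without opening internal bonds. Gel filtration comes next. The recipe isn't widely tested, so I'll check mass and look for shorter steps than untreated protein gives.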